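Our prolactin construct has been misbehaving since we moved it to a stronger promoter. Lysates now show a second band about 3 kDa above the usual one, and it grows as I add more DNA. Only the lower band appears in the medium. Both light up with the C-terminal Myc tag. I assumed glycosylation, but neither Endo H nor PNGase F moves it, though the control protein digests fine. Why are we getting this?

The upper band is almost certainly preprolactin, with its signal peptide still attached. That peptide adds about 3 kDa, and the stronger promoter is probably making precursor faster than the ER targeting and translocation machinery can handle it. The excess stays in the cytosol, where it keeps its Myc tag but cannot be cleaved or secreted. Less likely, it enters the ER but escapes signal peptidase.

- Start by titrating the plasmid down to a half, a quarter and a tenth, keeping total DNA constant with empty vector. Blot cells and medium, and choose the lowest dose that gives good secretion.
- To distinguish the causes, treat a detergent-free homogenate with proteinase K (about 100 µg/mL, 30 minutes on ice), with and without 1% Triton, then stop with PMSF. Cytosolic precursor disappears without detergent, while mature prolactin is protected.
- If the upper band is protected too, sequence the signal peptide and cleavage junction, and repair any change introduced during recloning.

If you only need secreted prolactin, you can carry on, since the material in the medium is the processed form. For trafficking or lysate measurements, use less DNA or return to the old promoter, because the precursor will contribute to the total Myc signal, including in immunofluorescence.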